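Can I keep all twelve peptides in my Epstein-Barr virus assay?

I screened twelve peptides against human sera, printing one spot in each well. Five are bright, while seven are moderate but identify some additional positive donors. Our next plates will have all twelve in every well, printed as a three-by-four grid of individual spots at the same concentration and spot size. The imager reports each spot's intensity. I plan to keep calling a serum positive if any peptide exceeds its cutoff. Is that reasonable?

Best answer: A spot's intensity comes from antibodies that remain attached to that small patch after washing. An IgG stays on much better when both arms can reach copies of its epitope, and its reach is only around ten to fifteen nanometers. What matters is which molecules lie immediately beside each other.

Trouble arises when peptides are blended before coating and divide a fixed amount of surface among them. With N peptides, only about one neighbor in N matches. Signals then typically drop below the serum's best individual reading, probably through loss of two-armed binding, and moderate responses can slip under the cutoff.

You are printing individual spots at unchanged density. Within each spot, every neighboring peptide is still identical, so that cause is absent. Your plan is reasonable, and you can keep all twelve.

1. Print the grid under your existing conditions, adding a no-peptide spot and a positive control spot.
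2. Use the serum dilution, conjugate, washes and imaging settings from your screen.
3. Subtract each serum's no-peptide intensity from its twelve readings.
4. Verify each peptide's cutoff with known negative sera on the finished plates.
5. Call a serum positive when any spot exceeds its cutoff. Check the specificity of that overall rule, since twelve readings offer twelve chances for a false positive, just as they did in twelve wells.
6. Run some sera in both layouts, including low positives, and then confirm performance on independent samples. Labs have had varying results when combining peptides, and this ordinary transfer check will show whether your two layouts agree.

You should expect the coverage from your screen to carry over, including the donors found only by moderate peptides. Cutting the panel to the five bright ones would throw those donors away without improving binding at the remaining spots.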